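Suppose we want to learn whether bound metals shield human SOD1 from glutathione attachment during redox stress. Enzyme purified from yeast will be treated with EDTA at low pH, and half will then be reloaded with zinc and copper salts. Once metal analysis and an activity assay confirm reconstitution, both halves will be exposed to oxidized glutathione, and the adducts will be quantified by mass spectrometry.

A hasty report would call any drop in adducts protection by metals, when the preparation may have removed the thiols available to react. Human SOD1 reloaded this way loses most of its free cysteine labeling relative to the enzyme as isolated. Metal analysis and activity cannot reveal this, because neither measures thiols.

Before adding glutathione, determine metal occupancy and thiol labeling in the metal-free, reloaded and as-isolated proteins. Incubate each at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 50 mM MOPS, 0.1 M NaCl and 1% SDS, pH 7, for 3 hours at 37 °C. Labeled chains run more slowly on SDS-PAGE, although buried cysteine may be undercounted.

If the reloaded sample already labels poorly, its adduct yield cannot isolate an effect of metals. In that event, compare metal-free with as-isolated enzyme. The latter can hold as little as about a quarter of its full copper, so state the conclusion for the occupancy you measure.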